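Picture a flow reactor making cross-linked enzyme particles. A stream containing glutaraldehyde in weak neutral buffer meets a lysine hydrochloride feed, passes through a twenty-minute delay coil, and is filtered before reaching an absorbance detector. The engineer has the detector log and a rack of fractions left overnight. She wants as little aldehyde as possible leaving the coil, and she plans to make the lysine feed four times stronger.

Her stronger feed also carries four times the chloride. Salt can slow this chemistry, so she could get less conversion at the outlet, while overnight fractions catch up and conceal the loss. She should hold flow and pH steady, step the mixed lysine concentration from 20 to 200 mM, and compare outlet absorbance at 437 nm. Running 50 mM with 150 mM NaCl tests whether salt contributes. She then takes the setting that gets furthest in twenty minutes and, because color is indirect, confirms it with an aldehyde assay.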